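Can an enzyme cut nearly every target and still fail its activity test? In fission yeast it can, if the test is cell death and the target lies near an expendable chromosome end. The broken chromosome is trimmed back and acquires a new tip, so the cells live. Measuring the DNA directly reveals the cutting.

A bacterial virus can also fail a test while succeeding at the task. Hosts are commonly identified by plaques, holes formed as infection travels across a plate. Some hosts yield new virus but no plaques, and are recognised by counting progeny in broth. Both conventional tests wait for an aftermath that need not come.

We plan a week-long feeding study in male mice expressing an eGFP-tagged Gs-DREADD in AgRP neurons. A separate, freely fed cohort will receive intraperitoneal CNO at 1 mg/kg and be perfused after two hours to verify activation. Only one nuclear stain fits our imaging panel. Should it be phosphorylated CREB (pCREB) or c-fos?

The candidates sit at different distances from the receptor. CREB phosphorylation is an early event, comparable to the cut or the new virus, whereas c-fos, like death or a plaque, depends on more happening afterwards. Relying on it risks rejecting a functional receptor. Unlike the yeast's escape, however, the gap here has no known explanation, and which marker works must be learned for each pathway.

Choose pCREB. In AgRP neurons, Gs activation can raise it, and drive feeding for days, without detectably inducing c-fos. Gq activation induces c-fos without detectably raising pCREB. Work early in the light phase, with saline and reporter-only CNO controls, and include mice fasted for 20 hours to prove the stain. Immunostain the tag and score the percentage of tagged cells with pCREB. From a pilot difference Δ and between-mouse standard deviation σ, allow about 16(σ/Δ)² + 1 mice per group.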